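Lettuce in an aerated hydroponic tank can look perfectly healthy while about half the manganese you supply goes missing. It may precipitate, or microbes may oxidise it. Credit the crop with everything that left the water and you greatly exaggerate uptake, which is why you analyse the plants themselves.

Whenever a substance has several destinations, a figure that pools them flatters the one you had in mind. Now try a surface.

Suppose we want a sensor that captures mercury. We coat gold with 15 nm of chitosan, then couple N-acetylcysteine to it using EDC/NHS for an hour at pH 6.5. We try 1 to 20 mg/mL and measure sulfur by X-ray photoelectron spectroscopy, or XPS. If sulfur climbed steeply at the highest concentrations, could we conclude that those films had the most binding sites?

Our sulfur figure pools destinations too. Chitosan is the lettuce, but just beneath it lies gold, which binds thiols avidly. Any sulfur that ends up there gets counted as a site on the polymer, so we would overrate those sensors.

And here is something the tank can't teach you. Excess thiol appears to push the film off as it binds the metal. That steep climb may mean that you are losing your coating, and no subtraction will put it back.

So choose the concentration by the condition of the film first. Measure dry thickness by ellipsometry against a buffer-only control, and keep gold in the XPS analysis. Reject films that thin as gold rises. Reject any with gold-bound sulfur, near 162 eV, but don't wait for that peak, because damage begins before it shows. Among the survivors, take the lowest concentration at which the thiol and disulfide signal, near 164 eV, levels off.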